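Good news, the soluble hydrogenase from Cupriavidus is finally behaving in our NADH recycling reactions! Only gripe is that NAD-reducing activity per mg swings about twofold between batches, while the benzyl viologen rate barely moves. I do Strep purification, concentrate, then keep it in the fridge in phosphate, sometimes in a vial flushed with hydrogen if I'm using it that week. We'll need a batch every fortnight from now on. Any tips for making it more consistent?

I'd stop storing it under hydrogen, as the likeliest cause is flavin loss. When this enzyme is reduced it readily releases one of its FMNs, which cuts NAD reduction while largely sparing hydrogen-driven benzyl viologen reduction. It is more stable oxidised, and your notes may show that the flushed vials were the weak ones.

For a quick test, incubate a poor batch with about 10 µM FMN for 10 to 20 minutes, under hydrogen with a trace of NADH, and assay it beside a control without FMN. Substantial recovery points to flavin loss. You can confirm the storage effect by splitting the next batch between air and hydrogen for a few days.

If FMN doesn't help, the next suspect is loss or damage of the HoxFU diaphorase module, particularly if your tag is on the hydrogenase half. Compare subunit ratios on a gel and measure NADH-driven benzyl viologen reduction without hydrogen. If subunits are missing, shorten the washes and add a sizing step to collect intact enzyme. Also make sure you aren't measuring the activation lag of oxidised enzyme. A few micromolar NADH shortens it, and you should use the steady rate.

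For routine batches, purify cold and in air within a day, and concentrate to a consistent 5 to 10 mg/mL in 50 mM potassium phosphate, pH 7, with 10 to 20% glycerol. Flash freeze single-use aliquots and keep them at −80 °C. If a trial thaw retains activity, one large prep could cover several fortnights.

Assay each batch beside a frozen reference, for example at 30 °C in hydrogen-saturated Tris at pH 8 with 1 mM NAD. Track the ratio of NAD to viologen activity, and dose reactions by NAD-reducing units. It's also worth adding 1 to 10 µM FMN to the recycling reactions, since the enzyme is reduced throughout them. Keep those shaded, because illuminated free flavin oxidises NADH.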